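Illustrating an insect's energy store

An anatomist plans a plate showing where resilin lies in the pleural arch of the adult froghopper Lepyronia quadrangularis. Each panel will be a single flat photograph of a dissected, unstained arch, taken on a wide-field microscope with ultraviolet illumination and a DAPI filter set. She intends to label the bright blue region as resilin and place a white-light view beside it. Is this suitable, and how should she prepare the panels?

Her plan is suitable. Trouble with blue fluorescence arises when these arches are mapped in three dimensions on a confocal microscope at 405 nm. Under that excitation the chitinous cuticle is blue as well, and resilin is located by staining with Acridine Orange. The anatomist, however, wants two-dimensional views under wide-field ultraviolet, which reveals the resilin in these arches without a stain. Such photographs are in fact the reference against which stained confocal images are checked.

She can make the plate as follows.

1. Dissect out the arch in buffered saline, noting which side of the animal it comes from and how it is oriented.
2. Remove the muscle with hyaluronidase/trypsin at 0.5 mg/ml for five hours at 37°C. Do not substitute proteinase K or collagenase, because both digest this resilin.
3. Rinse the arch and place it in PBS, supported so that the face of interest points toward the objective. Keep it wet and uncompressed.
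4. Take the white-light photograph to record the outline and anatomical landmarks.
5. Without moving the specimen, switch to ultraviolet and the DAPI filter set, with excitation at 352–402 nm and emission at 414–477 nm. Choose an exposure that shows the edge of the bright region without saturating its centre.
6. Turn the arch and repeat both photographs for any other face to be illustrated. Close the shutter between exposures to limit bleaching.
7. Add a calibrated scale bar and orientation marks, and apply any brightness adjustment evenly to the whole image.

The legend should give the filter bands and describe each panel as a two-dimensional view of an unstained arch. She should go ahead with the photographs and label the bright blue region as resilin.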